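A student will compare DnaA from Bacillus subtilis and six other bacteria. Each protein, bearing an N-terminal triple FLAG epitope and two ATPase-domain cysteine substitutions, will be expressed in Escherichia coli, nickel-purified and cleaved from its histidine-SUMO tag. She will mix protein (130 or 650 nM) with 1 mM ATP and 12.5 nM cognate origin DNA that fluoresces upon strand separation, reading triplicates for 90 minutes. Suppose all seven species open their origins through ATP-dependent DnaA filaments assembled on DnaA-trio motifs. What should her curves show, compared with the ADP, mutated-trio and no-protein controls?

Fluorescence reports strand separation. ATP-bound DnaA binds the origin's DnaA boxes and extends a filament along the adjacent trios, engaging one strand and releasing its partner. ADP-bound DnaA can still bind the boxes but cannot form a productive filament, while mutating the trios removes the sequence that the filament needs to grip.

Could the FLAG epitope or cysteines alter this? They would have to disrupt nucleotide binding, DNA binding or filament contacts. The epitope sits at the N terminus, separated by a flexible linker from the domains doing that work. Cysteine pairs of this kind are normally placed to allow crosslinking of an intact filament, and no crosslinker is added here. The same protein is also used in the ATP, ADP and mutated-trio reactions, so a modest change in activity would shift the rate without changing their order.

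Both concentrations put protein in excess, at roughly 10 and 50 molecules per DNA, and the higher one should favour assembly.

For all seven species, she should therefore see fluorescence rise with ATP and intact trios, tending towards a plateau. The rise should generally be faster at 650 nM, and higher at 90 minutes wherever 130 nM leaves the reaction incomplete. Rates and amplitudes will vary among species. The ADP and mutated-trio curves should stay much lower, at or a little above the nearly flat no-protein baseline.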